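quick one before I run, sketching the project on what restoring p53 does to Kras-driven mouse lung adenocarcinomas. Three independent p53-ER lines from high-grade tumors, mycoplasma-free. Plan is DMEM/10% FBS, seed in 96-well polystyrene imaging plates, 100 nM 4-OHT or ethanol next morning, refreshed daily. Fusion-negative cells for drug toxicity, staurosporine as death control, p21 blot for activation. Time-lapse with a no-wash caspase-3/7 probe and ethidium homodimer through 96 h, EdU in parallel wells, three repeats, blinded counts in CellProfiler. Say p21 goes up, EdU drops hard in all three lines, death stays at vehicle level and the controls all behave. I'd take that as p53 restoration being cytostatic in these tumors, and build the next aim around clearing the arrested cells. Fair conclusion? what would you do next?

Your controls would make the result in the dish convincing. Fusion-negative cells address 4-OHT toxicity, p21 shows that p53 is active, and staurosporine shows that you can detect death. Continuous no-wash imaging makes it unlikely that you would miss a brief apoptotic wave, although daily medium changes could remove some floating cells. Ethidium homodimer also covers death without caspase activation. Later death remains possible, but arrest with little death over 96 hours would be a sound description.

The difficulty is moving from these lines to these tumors. Whether p53 arrests or kills a cell depends heavily on the survival signals and stresses around it. Your cells have been selected to grow on rigid plastic, with abundant serum, glucose and oxygen, all of which can favor survival. In a high-grade lung tumor, the same p53 activity meets hypoxia, limited nutrients and different matrix contacts, and could trigger apoptosis, although evidence that culture format changes whether p53 kills is mixed across labs. The dish also lacks macrophages and natural killer cells, which may remove arrested cells without any help from you. Agreement among three lines cannot settle this, because all three share the same culture conditions.

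That matters because your next aim assumes that arrested cells persist in the tumor. If they die or are cleared naturally, you would be targeting a population that is largely a product of culture. Spheroids or low serum could reveal some dependence on context, but would not answer the clearance question.

I would run the experiment as planned, with two precautions. First, limit the conclusion to p53 restoration being cytostatic in these lines in culture over 96 hours. Second, before committing to the clearance aim, restore p53 in established lung tumors in immunocompetent mice, using the original model or compatible orthotopic grafts. Measure burden, EdU, cleaved caspase-3 and persisting p21-positive tumor cells within the first few days and at roughly two weeks. I would be confident in the culture result, but consider the risk of a different outcome in tumors substantial.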